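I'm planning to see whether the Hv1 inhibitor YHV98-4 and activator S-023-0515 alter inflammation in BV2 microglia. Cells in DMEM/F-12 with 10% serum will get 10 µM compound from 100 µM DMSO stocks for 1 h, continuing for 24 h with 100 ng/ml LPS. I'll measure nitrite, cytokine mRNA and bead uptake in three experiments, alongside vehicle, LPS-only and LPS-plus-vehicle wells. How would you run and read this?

I'll start with the dilution. Getting 10 µM from a 100 µM stock is a tenfold step, so the wells would contain 10% DMSO. The usual vehicle-controlled design assumes a stock concentrated enough that the solvent is nearly inert, typically 0.1%. These stocks are a hundred times too dilute for that.

Could BV2 cells tolerate it anyway? Ten percent is about 1.4 M, the concentration used for freezing cells, and here it would stay on for 25 hours at 37 °C. Around 1% can already dampen inflammatory responses, and a few percent is toxic over a day. I'd expect rounding, detachment and extensive death, with little nitrite, poor RNA and little bead uptake. Both compounds would look anti-inflammatory against LPS alone. The LPS-plus-vehicle wells would expose the problem, but they couldn't rescue the comparison, because there would be almost no healthy response left to modify.

Once that is fixed, I wonder whether a change would reflect Hv1. At 10 µM, toxicity or another target is plausible, and losing a third of the cells could by itself lower nitrite by about a third. That calls for a viability measurement and a mechanistic check, though it doesn't undermine the design.

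As written, I expect solvent toxicity to dominate, so I'd make 10 mM stocks and dilute 1:1,000, checking for precipitation and matching 0.1% DMSO in the vehicle wells. If 100 µM really means an intermediate dilution in medium, just confirm the final DMSO. I'd add compound-only wells, count viable cells and check that LPS plus vehicle resembles LPS alone. Then I'd compare each compound with LPS plus vehicle, expressing nitrite and uptake per viable cell and sampling cytokine mRNA at about 4 to 6 hours too. Less inflammation with the inhibitor and more with the activator, at unchanged viability, would support a role for Hv1, which knockdown could confirm.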